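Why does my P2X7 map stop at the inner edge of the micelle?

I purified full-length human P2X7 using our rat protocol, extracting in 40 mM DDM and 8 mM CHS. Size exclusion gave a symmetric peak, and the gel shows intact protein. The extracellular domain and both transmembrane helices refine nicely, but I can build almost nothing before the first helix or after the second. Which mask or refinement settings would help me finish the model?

I would make a new preparation before spending more time on masks. The human receptor needs more cholesteryl hemisuccinate (CHS) than rat does. A shortage weakens the very regions you are missing while leaving the rest almost unchanged, and your gel argues against proteolysis.

Keep dodecyl maltoside (DDM) at 40 mM and raise CHS to 17 mM during solubilization. For 50 mL, that means 1.02 g DDM and 517 mg CHS Tris salt, sonicated until dissolved. Weigh them yourself, because 5:1 and 10:1 premixes cannot supply this roughly 2:1 weight ratio. The increase belongs at extraction, so use the usual 1 mM DDM with 0.2 mM CHS for affinity purification and 0.5 mM DDM for size exclusion.

Run 3D classification on both your current particles and an early set from the new batch. Among classes with matching extracellular and transmembrane domains, compare the share that has cytoplasmic density. This check matters because support for 17 mM is qualitative, and the best concentration has not been established.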